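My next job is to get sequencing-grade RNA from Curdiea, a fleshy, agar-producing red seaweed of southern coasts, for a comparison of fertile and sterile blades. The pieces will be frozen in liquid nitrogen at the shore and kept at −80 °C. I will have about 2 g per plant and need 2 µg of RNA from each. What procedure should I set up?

Decay in transit would be most people's first fear, but freezing on the spot removes it.

What I should question is my urge to pick the most laborious method because the material looks awkward. Appearance doesn't tell me what will interfere, and an unstable molecule pays for every needless incubation and pellet.

These thick blades suggest CTAB and lithium chloride. But that method shines mainly in browns, probably because it copes with their phenolics and alginate. If Curdiea resembles its Gracilaria relatives, I'd lose most of the recoverable RNA and then blame the plants.

Agar producers give roughly four or more times as much with rapid guanidine lysis and a silica column, generally with better integrity, so polysaccharide alone won't send me to CTAB or a specialist kit. I'll vortex 150–200 mg of still-frozen powder in a standard plant kit's guanidine buffer for a minute, spin out the debris, load the clear liquid as directed, and include DNase. I can't assume that this genus follows suit, so I'll first run both chemistries in triplicate from one powder. Of those reaching 2 µg, I'll keep the more intact, looking for 28S/18S of at least 1.0.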